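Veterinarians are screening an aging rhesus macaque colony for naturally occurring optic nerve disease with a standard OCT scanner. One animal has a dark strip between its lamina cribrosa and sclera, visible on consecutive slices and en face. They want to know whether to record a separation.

**Why is the repeated strip inconclusive?**

Birefringent sclera changes light's polarization, which can hide intact tissue from conventional OCT in every view.

**How should they test it?**

They should rescan with two balanced, orthogonal polarization channels, locate the strip in |E1 + E2|², and examine that slice in |E1|² + |E2|². If it fills, it is artifactual. If it remains unshadowed and dark, separation is supported. Evidence comes from humans, so this direct check matters.

**What if they cannot rescan?**

They should record a suspected separation, with birefringence artifact not excluded.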